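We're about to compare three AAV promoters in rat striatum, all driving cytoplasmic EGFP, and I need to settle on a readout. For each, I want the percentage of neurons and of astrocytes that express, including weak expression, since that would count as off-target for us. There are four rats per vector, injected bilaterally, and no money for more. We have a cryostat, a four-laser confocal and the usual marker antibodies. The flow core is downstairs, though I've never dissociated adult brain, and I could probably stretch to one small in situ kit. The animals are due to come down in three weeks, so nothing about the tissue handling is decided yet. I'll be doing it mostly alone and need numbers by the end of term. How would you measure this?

I'd use anti-GFP immunostaining and confocal counts. Native fluorescence misses weak expression, and adult brain dissociation loses cells unevenly.

- Perfuse with 4% PFA, postfix overnight, sink in 30% sucrose and cut 40 µm floating sections.
- Fixation can hide astrocytic GFP even when neurons stain brightly, so pilot heat retrieval before blocking (0.1 M Tris pH 8.0, 50 mM glycine, 80 °C, 15 minutes). It isn't always needed, but use it throughout if more astrocytes score positive than in unheated neighbors, with markers intact and uninjected tissue blank.
- Stain together with chicken anti-GFP (start at 1:1000), NeuN, Sox9 or S100β for astrocytes, and DAPI.
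- Take stacks at fixed distances from the injection in three or four sections per side, with identical settings.
- Working blind, pick about 300 neurons and 200 astrocytes per rat by marker, then score somatic GFP in single planes, since bright neuropil can mimic weak expression.

Set the threshold on identically treated uninjected tissue, ideally a spare rat's striatum. Average hemispheres, giving four values per vector. Buy the in situ kit only if astrocytes remain ambiguous.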